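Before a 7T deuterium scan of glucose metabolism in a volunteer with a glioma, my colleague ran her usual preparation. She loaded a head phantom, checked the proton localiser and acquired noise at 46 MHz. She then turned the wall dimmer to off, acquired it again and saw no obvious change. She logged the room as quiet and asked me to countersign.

Both recordings were made with the lighting circuit still live. A dimmer can leave drivers energised, and interference shared by two recordings escapes their comparison. Before signing, I would ask for repeated lit, dimmer-off and breaker-off measurements at matching settings, with breaker-off as the baseline. Facilities should first identify the breaker, which may sit in the technical room, and clear its use without disabling safety equipment. The gain is uncertain outside the one site behind this practice. Unless the dimmer matches isolation, she should scan with the breaker off and the volunteer warned and monitored.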